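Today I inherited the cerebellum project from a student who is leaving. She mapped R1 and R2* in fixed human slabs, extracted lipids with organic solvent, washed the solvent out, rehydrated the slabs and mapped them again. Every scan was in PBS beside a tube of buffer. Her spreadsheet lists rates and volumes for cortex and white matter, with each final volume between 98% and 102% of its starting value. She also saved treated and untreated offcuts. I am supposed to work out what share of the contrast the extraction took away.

My first question is whether a voxel holds the same amount of original tissue in both scans. That fails in brain swollen by hydrogel embedding followed by SDS clearing, where volume can rise about threefold. Contrast then fades partly through dilution, and it takes another scan, with the block shrunk in 47.5% 2,2′-thiodiethanol, to see whether some comes back.

Her volume columns settle the question. Cortex and white matter both finished within 2% of where they began, and both scans used the same medium. Changing the medium now would only add a new influence on relaxation. I can do the ordinary paired analysis.

First, I will overlay her regions on the maps to make sure they cover the same anatomy. The folia are thin, so I need to discard voxels that mix cortex with white matter or buffer.

Second, I will check that the buffer tube gives similar rates on both days, and look over the echo decays for bad fits caused by trapped air.

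Third, I will calculate C = R(white) − R(cortex) for every slab at both stages. The share removed is 1 − C(extracted)/C(baseline). R1 and R2* each get their own answer, with the variation between slabs shown.

Fourth, I will have the offcuts stained for lipid and iron. Any lipid left in deep white matter would mean that the surviving contrast is not entirely from other material. Any iron lost would complicate the reading of R2* in particular.

Finally, I will write up the uncorrected fractions as contrast removed by this extraction, with the stains guiding what I say about lipids. I cannot call them pure lipid fractions, since the treatment may have changed other things. One sentence giving the volumes will explain why the two existing scans were sufficient.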